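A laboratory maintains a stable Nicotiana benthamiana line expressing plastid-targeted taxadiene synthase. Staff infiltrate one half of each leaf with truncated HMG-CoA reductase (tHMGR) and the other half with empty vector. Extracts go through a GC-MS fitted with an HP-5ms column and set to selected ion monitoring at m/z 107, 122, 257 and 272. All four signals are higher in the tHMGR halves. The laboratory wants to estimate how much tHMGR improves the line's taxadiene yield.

Every sample here contains the synthase, so none shows what tHMGR does to the plant by itself.

**Question 1. Why do four rising ions and paired leaf halves fail to establish a gain?**

Answer: HMGR, and tHMGR in particular, increases a compound native to N. benthamiana that produces all four monitored ions. It elutes approximately 0.1 minute earlier than taxadiene on HP-5ms and can merge with it. The signal can thus multiply while taxadiene stays constant. Pairing removes variation between leaves, but the native compound rises in precisely the treated halves. Selected ion monitoring also leaves out the ions that would reveal it.

**Question 2. Which samples and measurements would reveal it?**

Answer: The essential sample is tHMGR without the synthase, which requires wild-type plants because the stable line always carries it. Infiltrate both wild-type and stable plants with empty vector and with tHMGR, making four groups. Switch to full scan over m/z 30–300, since the existing files cannot supply unrecorded ions. Superimpose 272 and 122 on the distinguishing ions 218, 203, 175 and 147. Examine spectra throughout the peak, particularly where it begins, beside a taxadiene reference and the wild-type tHMGR extract. A peak in that extract, with the same extra ions appearing early in the stable line's peak, identifies the interference.

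**Question 3. If both compounds are present, how should the improvement be estimated?**

Answer: Pool extract from the empty-vector stable line with extract from tHMGR-treated wild type. Modify the oven program or column until the pool gives separate peaks, checking this locally because separation varies with conditions. Rerun the samples and divide the normalized taxadiene area of each treated half by that of its partner. Accept an improvement only if this resolved peak increases, matches the full taxadiene spectrum and is missing from wild type. If the peaks stay joined, report the effect as undetermined. Subtracting the wild-type area would assume, without evidence, that the synthase has no effect on the native compound.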